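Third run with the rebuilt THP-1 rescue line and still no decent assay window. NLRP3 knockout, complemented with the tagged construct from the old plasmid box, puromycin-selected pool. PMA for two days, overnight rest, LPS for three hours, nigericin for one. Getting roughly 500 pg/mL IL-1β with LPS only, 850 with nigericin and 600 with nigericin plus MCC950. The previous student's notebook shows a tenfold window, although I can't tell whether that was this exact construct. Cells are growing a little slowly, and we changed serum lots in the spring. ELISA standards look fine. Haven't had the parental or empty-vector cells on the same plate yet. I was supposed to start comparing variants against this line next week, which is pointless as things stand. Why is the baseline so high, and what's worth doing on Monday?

My best bet is that your rescue line makes too much NLRP3, so LPS alone activates it. Puromycin pools can contain very high expressers, and chronic activation would also explain the slow growth. MCC950 removes about 70% of the nigericin increment, so that part looks broadly functional. If you added it after LPS, it couldn't have touched IL-1β already released.

There are two other serious candidates. The old plasmid may carry an activating variant or a tag that disturbs autoinhibition. Alternatively, PMA and the new serum may have left the cells overactivated, since even parental THP-1 cells can release IL-1β with LPS alone.

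On Monday, send the plasmid for whole-plasmid sequencing, collect lysates for an NLRP3 blot against parental cells with and without LPS, and plate parental, empty-vector and rescue cells together. Later that week, give each medium alone, LPS, and LPS plus nigericin (10 µM), with and without 1 to 10 µM MCC950 added before LPS and kept throughout. Read IL-1β and LDH.

- If only the rescue has a high baseline, blame expression or the construct, particularly if MCC950 lowers it. With a correct sequence and excess protein, sort or clone low expressers, or use a weaker or inducible promoter. At parental expression levels, move or shrink the tag.
- If parental cells are high too, fix the culture conditions. Try 10 to 25 ng/mL PMA for 24 hours with 48 to 72 hours of rest, compare serum lots, and test for mycoplasma.
- If empty-vector cells are high, release is probably independent of NLRP3. Check for dying cells spilling pro-IL-1β, which the ELISA may detect, and confirm the knockout.

Also change the medium after priming and assay both fractions. Removing three hours of accumulated IL-1β may improve the window immediately.

I'd postpone the variants until wild type gives at least a fivefold window. If you need to rebuild, put them all in the same inducible vector so you can compare at matched expression.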